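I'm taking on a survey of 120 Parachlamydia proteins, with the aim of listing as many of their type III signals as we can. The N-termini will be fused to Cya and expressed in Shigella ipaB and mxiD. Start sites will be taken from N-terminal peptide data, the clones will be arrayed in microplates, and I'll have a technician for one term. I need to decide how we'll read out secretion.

Fusing the wrong stretch of a misannotated gene is the obvious hazard, but the peptide data take care of that. More pressing is the combination of a large set, which invites a shortcut, and a goal of completeness. A quick method can be right about all its hits and still yield a badly incomplete list, with nothing in the results to warn me.

For 120 clones I'd naturally reach for colony blots. Yet among likely substrates, they may overlook something like one signal in three, even with expression confirmed. There's no known explanation, and my set may hide fewer, but stopping at plates would probably shorten the list.

I'll use colonies only to settle the ipaB-only halos, and reserve most of the term for taking all the rest through liquid culture. That means exponential cultures of both strains, supernatants concentrated around 25-fold, and Cya blots beside the pellets. We'll reprobe each for cAMP receptor protein, which must stay inside, and IpaD, which ipaB must release.

Our scoring rule will be proportional, with known secreted and non-secreted fusions as guides. A wisp of supernatant band from a massively expressed fusion stays off the list. A clear share outside ipaB, with none outside mxiD, goes on it, marked "liquid assay".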